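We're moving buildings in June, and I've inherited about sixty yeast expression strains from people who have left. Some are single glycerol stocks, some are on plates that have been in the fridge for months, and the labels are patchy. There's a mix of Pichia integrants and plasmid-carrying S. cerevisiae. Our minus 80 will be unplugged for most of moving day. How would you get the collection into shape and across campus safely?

I'd make fresh, duplicate glycerol stocks of everything worth keeping and move the two sets separately. Start now with a spreadsheet giving each strain a number, host, construct, marker and source. Check notebooks and email former owners before discarding anything.

Rescue the plates first. Restreak Pichia on YPD, then confirm any resistance marker, and keep S. cerevisiae on the appropriate dropout or antibiotic medium to retain plasmids. If nothing grows, put a generous scrape into liquid YPD, then return to selection. Streak frozen stocks from a scrape without thawing them. Identify doubtful strains by marker plates, colony PCR and sequencing, and retest expression in important Pichia clones, since colonies can differ.

Grow fresh cultures at 30 °C, with selection for plasmids, and freeze in 15 to 25% glycerol in screw-cap cryovials with printed cryolabels. Check that they revive before discarding the originals. Archive any plasmid DNA too.

Ideally, put one set in a running minus 80 elsewhere a week beforehand. Move the other buried in dry ice in a vented insulated box, allowing about 10 kg for the day plus a reserve, and keep it out of closed cars. Don't rely on the unplugged freezer. Reload only once it holds temperature, which may be the next morning. Fresh sealed plates carried at room temperature make a cheap extra backup.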